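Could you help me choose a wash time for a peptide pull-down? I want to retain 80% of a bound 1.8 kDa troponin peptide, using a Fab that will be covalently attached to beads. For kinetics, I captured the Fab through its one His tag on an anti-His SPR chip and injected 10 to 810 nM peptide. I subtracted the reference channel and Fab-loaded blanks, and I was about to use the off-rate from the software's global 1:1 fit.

Your wash limit is t = −ln(0.8)/kd, or about 0.22/kd, ignoring rebinding, but check that kd first. Peptide binding can apparently dislodge His-captured Fab, and blanks miss this because they contain no peptide. Each departing Fab removes as much signal as about 28 peptides. A model forced to decay to zero should then overestimate kd, making you wash too briefly.

1. Look for association downturns or below-baseline tails that grow toward 810 nM, and exclude binding to the reference. If the curves are clean, keep the global result.
2. Otherwise, fit dissociation alone to R = A × exp(−kd × t) + offset, starting the clock when injection ends and letting the offset go negative.
3. Trim association before each downturn and fit R = Req × (1 − exp(−kobs × t)). A plot of kobs against concentration should be straight, with an intercept near kd.
4. Calculate the wash limit if kd does not climb with concentration and survives shifting the windows and dropping 810 nM.

This workaround lacks independent validation, so confirm recovery on your beads. If kd is unstable, remeasure with biotin capture.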